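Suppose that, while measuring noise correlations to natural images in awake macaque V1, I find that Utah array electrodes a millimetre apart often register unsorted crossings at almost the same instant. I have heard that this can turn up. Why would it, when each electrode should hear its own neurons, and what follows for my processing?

Without whitening, such arrays do yield many crossings coincident within ±0.5 ms, alongside higher count correlations. Probably a common background fluctuation carries several electrodes over threshold together, though this is unproven and hardware crosstalk could also do it.

Either route puts off-diagonal terms in the voltage covariance C. Multiplying the voltages by C^(−1/2) gives covariance C^(−1/2)CC^(−1/2) = I, cancelling those terms whichever their source. In practice the coincidences mostly vanish, and rates and waveforms hold on most channels. So estimate C from filtered background, whiten the continuous traces, and detect afterwards.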